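The Rorc lineage reporter is meant to let us count rare innate lymphoid cells in mice. Unfortunately, T cells also carry it, and those with little surface receptor evade the gate designed to remove them. They can outnumber the cells sought. When a target is rare, even slight sharing of its marker matters.

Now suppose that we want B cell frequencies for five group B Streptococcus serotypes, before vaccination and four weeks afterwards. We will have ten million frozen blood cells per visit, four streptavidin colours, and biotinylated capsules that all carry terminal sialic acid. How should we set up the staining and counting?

Again we must recognise something scarce by one label, and anything else that picks it up will enter our total. Our equivalents of the T cells are B cells that bind several capsules, apparently using Siglec receptors for sialic acid. They would make pre-existing responses look too large. A dump channel keeps them, since they are B cells, and neither a decoy nor double labelling rejects binding to the sugar itself.

The T cells can simply be gated out with CD5, but discarding every cross-reactive B cell may lose specific ones, so we block first. Put 10 µg/mL anti-Siglec-9 on the cells before the multimers, and verify its effect against an unblocked aliquot. Four colours give six pairs, one for each serotype and an empty one for background. Score a cell only when it shows its serotype's pair and neither remaining colour.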